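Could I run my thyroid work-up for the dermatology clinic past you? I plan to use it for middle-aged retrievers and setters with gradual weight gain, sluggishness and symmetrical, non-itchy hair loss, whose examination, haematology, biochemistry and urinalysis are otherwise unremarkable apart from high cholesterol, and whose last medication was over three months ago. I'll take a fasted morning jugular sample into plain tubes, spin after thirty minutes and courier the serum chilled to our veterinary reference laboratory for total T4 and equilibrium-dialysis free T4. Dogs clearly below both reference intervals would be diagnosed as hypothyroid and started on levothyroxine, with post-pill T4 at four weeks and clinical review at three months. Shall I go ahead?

The main question is whether a dog with a healthy thyroid could come back clearly low on both tests. Total T4 mostly reflects protein-bound hormone and falls with other illnesses and with drugs such as glucocorticoids, phenobarbital and sulphonamides. Dialysis measures the free fraction, which is much less easily lowered by illness, although reports disagree on how well it holds up in sick dogs whose total T4 is already low. Your three-month medication gap and otherwise unremarkable work-up remove most of that risk, and these are not sighthounds, whose normal values run particularly low.

Hyperadrenocorticism is the closest mimic, since it can cause symmetrical hair loss, weight gain and high cholesterol while lowering both results. However, it would usually bring thirst, dilute urine, raised alkaline phosphatase or a stress leukogram, so it is unlikely in the dogs you describe.

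Antibodies against T4 deserve thought because setters and retrievers are prone to autoimmune thyroiditis. They can make total T4 read falsely high in many immunoassays, but cannot cross the dialysis membrane. An affected dog would therefore show a conspicuous mismatch, with free T4 still low. Your rule only confirms disease when both are low and does not declare the remaining dogs healthy, so this does not undermine it.

Adding TSH would offer some support, but it is normal in roughly a quarter of hypothyroid dogs, and a normal value would not overturn two clearly low results with this presentation. Fasting limits lipaemia, while prompt separation and chilled transport limit the fatty acid release that can inflate free T4. The four-week sample checks dosing, and three months is a reasonable point to expect better energy, weight loss and early regrowth, or to reconsider if they are absent.

I would go ahead as planned. I am confident that the risk of misdiagnosis is low in dogs selected this way and clearly below both intervals.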